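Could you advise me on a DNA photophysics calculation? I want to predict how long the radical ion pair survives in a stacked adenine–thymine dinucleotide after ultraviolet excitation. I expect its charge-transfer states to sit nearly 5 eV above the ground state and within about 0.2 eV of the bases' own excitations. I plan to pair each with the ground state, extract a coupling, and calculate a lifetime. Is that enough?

Pairwise couplings come from multiplying a transition charge difference by the gap, which magnifies errors. Among crowded states, they can far exceed multistate values, probably through neglected mixing. Labs' findings conflict, so test your stack.

Diagonalize the donor-minus-acceptor charge matrix over the ground and all low-lying states. Transform the Hamiltonian accordingly, rediagonalize its neutral and charge-transfer blocks, and read the couplings between them. Repeat with several extra states. Either scheme could be closer to reality, but if they diverge, start with the multistate lifetime and report the spread.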